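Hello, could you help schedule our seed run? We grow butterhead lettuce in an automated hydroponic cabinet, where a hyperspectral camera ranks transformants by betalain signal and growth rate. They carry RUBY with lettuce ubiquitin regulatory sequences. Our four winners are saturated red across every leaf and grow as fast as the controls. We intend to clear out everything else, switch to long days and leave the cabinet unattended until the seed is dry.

Please keep the controls and plan to be there at flowering. By ranking on pigment, your camera has picked the likeliest poor seed parents. Such plants appear to be male sterile despite fast growth and normal-looking pollen, so an unattended run may return only 0–50 seeds apiece.

1. Retain at least eight lines if you need four, plus a few unevenly colored plants as more fertile reserves.
2. Add wild-type seedlings every week or so to guarantee overlapping bloom.
3. Visit shortly after lights-on from the day flowering begins, and stroke open wild-type heads over the red plants' stigmas. This step matters most.
4. Flag these heads, allow the rest to self, and harvest each about two weeks after opening.
5. Schedule the next run once you have counted plump seeds, anticipating tens per line.

Little is known across cultivars and growing systems, so compare flagged and unflagged heads in your cabinet. For hands-off seed production, move to paler lines using the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator.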